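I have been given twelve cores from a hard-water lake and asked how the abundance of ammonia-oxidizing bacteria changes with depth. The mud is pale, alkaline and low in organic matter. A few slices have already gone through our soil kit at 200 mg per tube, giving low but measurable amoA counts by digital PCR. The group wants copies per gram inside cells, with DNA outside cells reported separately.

Each count comes from DNA that left a broken cell and stayed in solution long enough to be purified. Mud in the bead tube may shield cells or adsorb what they release. The cause is unproven, but even at 200 mg the loss can outweigh what attached cells contribute. I will therefore remove the mud before lysis.

1. To 200 mg, I add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. I mix gently twice for 5 minutes, chilling between.
2. I spin at 500×g for 10 minutes at 4 °C and save the supernatant.
3. I repeat the wash and spin twice with 400 µL of buffer, pooling the supernatants.
4. I spin the pool at 10,000×g for 30 minutes at 4 °C and purify extracellular DNA from the liquid without lysis.
5. I bead-beat only the cell pellet in kit lysis buffer.

With soil, compost or sludge I would start by returning the solids. Sediment evidence is thin and laboratories disagree, so a replicated pilot comes first. I will add distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, and wait 15 minutes. With identical buffers, I will extract pellet alone, solids alone and both together, then count unique single-copy targets by digital PCR, diluting to check inhibition.

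Percent recovery is 100 × copies per µL of eluate × elution volume in µL ÷ copies added. If the combination gives less than the pellet, the mud stays out or gets its own extraction. These counts also set my elution volumes and dilutions.

I will measure every spike in both fractions to catch crossover. Fresh spikes probably detach more easily than residents, so I will also compare native 16S yields and community profiles.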